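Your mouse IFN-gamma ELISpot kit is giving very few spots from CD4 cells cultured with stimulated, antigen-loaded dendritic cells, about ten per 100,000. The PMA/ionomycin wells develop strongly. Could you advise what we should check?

Strong PMA/ionomycin wells show that the detection reagents work, so the likeliest explanation is few antigen-specific cells. Ten spots per 100,000 can be a real response after immunisation if wells with stimulated DCs but no antigen are nearly blank. Try 200,000 to 400,000 CD4 cells with 20,000 to 40,000 DCs for 24 to 48 hours, without moving the plate. Naive cells, even TCR transgenic ones, make little IFN-gamma and usually need several days of priming first.

Next, check presentation, which PMA/ionomycin bypasses. Load whole protein before or during DC stimulation, since mature DCs take up less, and confirm that the MHC haplotype matches. Prolonged stimulation also reduces IL-12 output, so try 6 to 16 hours, then wash. If you coculture in a separate plate first, restimulate with fresh antigen-loaded DCs in the ELISpot well.

The quickest test is to compare your current DCs with DCs plus a known class II peptide at 5 to 10 µg/ml, and with whole splenocytes plus peptide, each with a no-antigen control. Rescue by peptide points to loading or processing, while a response only in splenocytes points to the DCs or CD4 isolation. If all remain low, check the immunisation, try an IL-2 readout, or expand with antigen for five to seven days and rest the cells before retesting.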